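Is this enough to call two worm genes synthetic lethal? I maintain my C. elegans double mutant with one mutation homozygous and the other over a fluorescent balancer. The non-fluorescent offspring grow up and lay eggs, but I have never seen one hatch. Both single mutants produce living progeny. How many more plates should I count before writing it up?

More plates will not settle it, because all your mothers share one stock history. A parental balancer can affect apparent viability after it has segregated away. For instance, mus-81; him-6 and slx-1; him-6 yield nothing from him-6/nT1 parents, but around 15–20% viable progeny with the chromosome I mutation over hT2, so use hT2 for those. The evidence is limited and the cause unknown, and some zeros are real. Rebuild yours with another balancer, preferably over the other locus, and recount. Meanwhile, report only that this stock's homozygotes gave no hatching, naming the balancer as a possible contributor.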